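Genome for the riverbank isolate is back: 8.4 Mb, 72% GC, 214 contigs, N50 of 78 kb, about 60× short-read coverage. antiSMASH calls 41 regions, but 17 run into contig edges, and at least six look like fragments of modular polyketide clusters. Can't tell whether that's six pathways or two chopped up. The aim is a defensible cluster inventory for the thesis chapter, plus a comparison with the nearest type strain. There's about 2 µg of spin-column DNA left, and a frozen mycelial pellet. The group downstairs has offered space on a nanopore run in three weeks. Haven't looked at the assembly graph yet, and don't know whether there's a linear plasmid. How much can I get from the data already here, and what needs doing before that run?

I can get a provisional inventory and the type strain comparison now, but the polyketide count will probably need long reads. I'll take the nanopore slot and start on fresh DNA this week.

With the existing data, I'll do the following:

- I'll curate the 24 internal regions against MIBiG and list the other 17 as potentially partial. Regions can split or merge pathways, so 41 isn't a cluster count.
- I'll find the nearest type strain with TYGS and calculate ANI, using species boundaries of 70% dDDH and 95 to 96% ANI. Both genomes get identical antiSMASH settings before comparison in clinker.
- I'll locate the six fragments in Bandage and align them to a complete relative. Connections will suggest groupings, though similar modules can falsely link separate pathways.
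- I'll check for contigs with unusual depth and plasmid replication or transfer genes, which would only hint at a linear plasmid.

The column DNA is probably too sheared to span the longest repeats, so it becomes my fallback. The three weeks go like this:

- In week one, I'll extract half the pellet by lysozyme, proteinase K and salting out, with RNase, wide-bore tips and no vortexing. A fresh culture started alongside covers a failed prep.
- In week two, I'll aim for 2 to 3 µg by Qubit, mostly above 30 kb, with A260/280 near 1.8 and A260/230 of at least 2.0.
- By week three, I'll have agreed on ligation-based native barcoding and 50 to 100× coverage, or roughly 0.4 to 0.85 Gb, with super-accuracy basecalling.

Afterwards I'll assemble with Flye, polish with the short reads and rerun antiSMASH, checking that long reads span each polyketide join. A separate linear contig with reads stopping at both ends would support a plasmid, although terminal inverted repeats may collapse. If the run fails, I can still defend a minimum cluster count with the unresolved fragments listed separately.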